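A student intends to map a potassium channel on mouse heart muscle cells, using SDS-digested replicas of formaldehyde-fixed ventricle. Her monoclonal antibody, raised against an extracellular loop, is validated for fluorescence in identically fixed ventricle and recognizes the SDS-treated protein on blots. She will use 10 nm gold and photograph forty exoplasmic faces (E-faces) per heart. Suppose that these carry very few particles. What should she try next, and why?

Model answer. Loss of the epitope to fixative or detergent is not the leading suspect, since the antibody tolerates each in other assays.

Her search, however, covers only half of the membrane, and that half was chosen by inference. Knowing what a probe was raised against does not guarantee which side it labels after processing. If the inference is wrong, abundant labeling goes unseen and resembles a failed experiment.

Bare E-faces might therefore lead her to discard the antibody, or report little channel, while gold sits on the protoplasmic faces (P-faces) of the same grids.

This happens with the Kv4.2 antibody K57/1, which was raised against an extracellular loop but specifically labels the P-face in aldehyde-fixed rodent brain. The cause is unknown, and one antibody cannot predict another's behavior, so it gives her only a reason to check.

Before changing the protocol, she should examine both faces on her existing replicas. She should then run an antibody against an intracellular region of the same channel, and identically processed knockout tissue. Peroxidase labeling of permeabilized sections would give an independent test of the compartment. If P-face gold matches the second antibody and is absent from the knockout, she should accept it and map that face. If both faces are bare, she should optimize the labeling, and keep inspecting both until the side is established for her antibody and preparation.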